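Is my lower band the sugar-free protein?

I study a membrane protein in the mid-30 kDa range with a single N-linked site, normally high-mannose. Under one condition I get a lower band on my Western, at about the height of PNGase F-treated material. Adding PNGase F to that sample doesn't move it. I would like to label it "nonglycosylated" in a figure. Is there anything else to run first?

Yes, run an Endo H digest of your normal sample directly beside its PNGase F digest. Your current results also fit a protein bearing one GlcNAc, which PNGase F cannot efficiently remove.

Endo H produces precisely that one-sugar form. People skip it because 203 Da sounds too little to see, yet at your protein's size it can give a slightly higher band. Gels respond to shape, charge and SDS binding as well as mass.

Take both reactions to completion, with nonionic detergent added before PNGase F to counter the SDS. Load untreated, Endo H, PNGase F, then your mystery sample, aiming for narrow bands of equal strength. Repeat the run.

If the digests consistently form a little step, alignment with the bottom one supports your label, and anything slightly above suggests residual sugar. If they run together, write that the blot cannot distinguish one sugar from none.

The step is documented for only one protein and may vanish on short gels. PNGase F's conversion of asparagine to aspartate may also contribute. For the actual composition, use mass spectrometry.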